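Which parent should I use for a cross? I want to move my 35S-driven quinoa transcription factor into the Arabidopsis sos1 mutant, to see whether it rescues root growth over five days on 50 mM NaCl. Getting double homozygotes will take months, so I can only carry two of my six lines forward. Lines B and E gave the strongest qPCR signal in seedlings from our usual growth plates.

Pick both parents by transcript level on 50 mM NaCl. Strong 35S expression can fade under stress, so months of crossing could end in a false failure to rescue. Evidence on this is sparse, but checking is quick. Sample all six lines and wild type during the five-day window, with and without salt, in biological triplicate. Cross the two with the smallest salt ΔCt, meaning transgene Ct minus the average for stable references. Repeat the paired measurement in the mutant background, which feels salt more severely, before interpreting root lengths.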